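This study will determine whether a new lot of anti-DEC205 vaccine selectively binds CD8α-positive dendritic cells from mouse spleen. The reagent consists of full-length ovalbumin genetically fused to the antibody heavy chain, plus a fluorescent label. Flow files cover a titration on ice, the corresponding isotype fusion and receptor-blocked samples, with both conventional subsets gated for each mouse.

A hasty report from the highest dose alone could misjudge selectivity, so we will use a subsaturating concentration. Binding through the cargo is a concern when an antibody carries a chemically coupled minimal epitope or oligonucleotide, either of which can stain cells lacking the receptor. This lot carries whole fused antigen and no oligonucleotide, so the standard analysis applies without cargo competitors. We will compare background-subtracted median fluorescence between subsets within each mouse. Staining that exceeds the isotype fusion and disappears on receptor blockade will be attributed to DEC205.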